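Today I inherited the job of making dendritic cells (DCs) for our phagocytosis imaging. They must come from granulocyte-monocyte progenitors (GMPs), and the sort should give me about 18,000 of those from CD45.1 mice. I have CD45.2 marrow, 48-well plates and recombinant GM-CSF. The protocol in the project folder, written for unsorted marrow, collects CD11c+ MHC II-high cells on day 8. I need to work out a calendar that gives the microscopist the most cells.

My first question is whose offspring that protocol collects. A day 8 harvest mainly catches DCs from monocyte-dendritic cell progenitors (MDPs), which peak by about day 7. GMPs sound as though they should be quicker, being committed, but their DCs peak after week two. Moving to day 10 would achieve little. I need a 21-day calendar.

At 750 GMPs per well I can fill 24 wells, each with 50,000 CD45.2 filler cells. I will swap half the medium for fresh GM-CSF medium every three or four days. I cannot hurry things by seeding more heavily, as the lag seems intrinsic, and GM-CSF beyond about 10 ng/mL is reported to alter yield without shifting the peak.

The timing was established in just one laboratory, with conditioned medium, and my cytokine is recombinant. I will therefore use this first plate to count replicate wells on days 7, 14, 17 and 21. For each, I will multiply live cells by the CD45.1 fraction and then by the DC fraction among those donor cells. The largest product sets the day for later batches, since percentage alone could flatter a shrinking culture. A nearly empty DC gate on day 7 will be no reason to discard anything. Meanwhile, I will reserve the microscope within days 16–21.

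At harvest I will only pipette gently, leaving the stuck macrophages, and sort live CD45.1-positive, CD11c+ MHC II-high cells. Macrophage-like cells and MHC II-intermediate precursors stay outside the gate. I expect most of my DCs to stain for CD32b, provided our CD16/32 block does not hide it, which I must test beforehand. Origin still rests on CD45.1, because old MDP-derived DCs acquire CD32b too.

If anyone wants day 7 MDP-derived cells for comparison, I will warn them that age and origin would be confounded. If they want IL-4 added, I will need a new time course.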